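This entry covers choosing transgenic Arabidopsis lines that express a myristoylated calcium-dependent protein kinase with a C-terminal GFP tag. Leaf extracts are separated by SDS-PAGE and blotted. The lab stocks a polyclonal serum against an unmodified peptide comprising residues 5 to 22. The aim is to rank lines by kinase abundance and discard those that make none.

1. Rank lines with anti-GFP, and never discard one on the serum alone. Such sera can barely detect myristoylated protein, even after denaturation and with Gly2 outside the immunogen, so a good line may look empty.
2. Test the serum, because evidence for this effect is limited and sera may differ. Make wild-type and Gly2-to-alanine standards, and confirm modification by intact mass (myristate adds 210 Da).
3. Blot dilutions of both with each antibody. Strong GFP signal excludes poor loading or transfer as the cause of a faint serum band.
4. If nearby cysteines can be palmitoylated, mutate them with and without Gly2, because the glycine mutation usually removes both lipids.
5. Divide serum signal by GFP signal in the linear range to correct for amount, then divide the fully myristoylated standard's ratio by the unmodified standard's. A value near one clears the serum for ranking lines. A value near zero means it reports only unmyristoylated kinase.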